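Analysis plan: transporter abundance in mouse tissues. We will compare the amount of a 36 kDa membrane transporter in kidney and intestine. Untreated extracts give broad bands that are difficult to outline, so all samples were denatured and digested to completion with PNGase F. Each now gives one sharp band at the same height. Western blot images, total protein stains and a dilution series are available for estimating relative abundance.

These sharp bands arise because PNGase F removes whole N-glycans, collapsing the glycoforms into one species. Endo H would leave one GlcNAc per sensitive site, which can visibly slow a protein this small despite weighing only 0.2 kDa. Where such a remnant is possible, adjacent digests with the two enzymes test whether the gel resolves it. Every sample here received PNGase F, which leaves no stub, so we will quantify as usual. We will subtract background, confirm linearity against the dilution series, divide each signal by its lane's total protein, and compare tissues.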